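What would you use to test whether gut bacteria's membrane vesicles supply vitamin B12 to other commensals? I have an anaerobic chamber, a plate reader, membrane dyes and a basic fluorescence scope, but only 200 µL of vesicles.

I'd use a growth rescue assay in the plate reader, since it tests whether the B12 is usable and takes very little material. Membrane dyes show only association and can form misleading aggregates.

Choose a B12-dependent recipient, such as Bacteroides thetaiotaomicron in defined medium without methionine. Passage it without B12 until growth depends on supplementation, and establish a cyanocobalamin dose response, roughly 1 pM to 10 nM, before spending any vesicles.

Then inoculate 100 µL cultures at an OD600 of about 0.01 in prereduced medium, with 0.3, 1 or 3 µL of vesicles in triplicate. That costs about 13 µL per run. Follow growth anaerobically for 48 hours, or use endpoint plates if the reader is outside the chamber. Include no B12, saturating B12, uninoculated vesicles, and vesicles plus saturating B12, which reveals other nutritional or inhibitory effects.

The main trap is carryover of free B12 or methionine. Wash about 50 µL on a 100 kDa filter and compare the retained vesicles with the filtrates. The strongest specificity test is a recipient lacking B12 transport. Alternatively, rescue of E. coli metE but not a metE metH double mutant by boiled vesicles shows that they contain B12.

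If nothing grows, preload an aliquot with B12, wash, and retest beside a vesicle-free mock preparation. That tests delivery even if your vesicles were originally empty.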